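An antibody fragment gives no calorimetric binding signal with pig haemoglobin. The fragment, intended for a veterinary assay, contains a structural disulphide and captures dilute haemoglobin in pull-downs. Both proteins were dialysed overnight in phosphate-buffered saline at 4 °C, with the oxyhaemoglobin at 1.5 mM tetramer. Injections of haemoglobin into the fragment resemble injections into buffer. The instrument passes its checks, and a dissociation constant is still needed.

Switch to fresh, dilute haemoglobin in the cell. Gel-filter new samples of both proteins into the same buffer, then promptly inject 600–800 μM fragment into 20–40 μM haemoglobin. Subtract a fragment-into-buffer blank before fitting. Poor fragment solubility may keep the curve from reaching saturation.

Record the earlier run as inconclusive. Holding oxyhaemoglobin above roughly 1 mM tetramer overnight without reductant can destroy binding despite cooling. Reactive oxygen species from the haem probably modify contact residues, which a visible spectrum would not reveal. Dilute samples may escape this, so a successful pull-down is compatible with a failed titration. Rerunning the stored material leaves the problem in place.

For partners without essential disulphides, overnight dialysis with fresh 1 mM β-mercaptoethanol is the other remedy. Here the reductant could harm the fragment, so prefer the reversed arrangement.

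This fault is not established for every species or partner. To check it, compare the stored and fresh haemoglobin using a known binder. Try a different temperature only if fresh material also gives a flat trace.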